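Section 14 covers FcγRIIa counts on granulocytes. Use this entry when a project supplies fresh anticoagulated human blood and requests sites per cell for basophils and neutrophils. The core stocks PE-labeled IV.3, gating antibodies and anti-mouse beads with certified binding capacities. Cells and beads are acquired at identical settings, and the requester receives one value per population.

1. Chill washed cells in azide buffer to stabilize receptor numbers.
2. Apply validated Fc block, which reduces Fc-mediated binding only.
3. Always add unlabeled aglycosylated 2B6 (N297Q), 10 µg/mL, for about 15 minutes. Otherwise, saturating IV.3 also labels FcγRIIb, overstating basophil counts.
4. Leave 2B6 in and stain with saturating IV.3 for about 20 minutes, because dilution undercounts. Wash cold.
5. Verify against a tube lacking 2B6, as experience differs among laboratories. Monocytes should hold steady and B cells should approach background. Increase 2B6 if they remain positive.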